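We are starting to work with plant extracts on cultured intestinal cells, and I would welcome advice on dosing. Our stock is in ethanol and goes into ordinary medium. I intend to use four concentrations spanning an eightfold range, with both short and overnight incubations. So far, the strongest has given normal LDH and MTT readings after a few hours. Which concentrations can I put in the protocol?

Readings like yours arise either when an extract is tolerated or when a high dose conceals its effects, possibly because harmful constituents precipitate in medium. In the second case, doses four to eight times weaker can damage membranes. This pattern has little published support so far, but you can check directly.

Most importantly, run all four concentrations together in a twofold series extending eightfold below the weakest. Prepare it in ethanol, add equal volumes to medium, and include vehicle and fully lysed controls. Measure LDH after both incubations, as overnight damage may start lower.

Plot 100 × (treated − vehicle) / (lysis − vehicle). Your protocol can include only tested concentrations beneath the first that exceeds 10%. Distrust any recovery higher up, and extend downward if the weakest fails. Healthy MTT in those monolayers does not excuse leakage.

Also centrifuge cell-free mixtures briefly at low speed, reading absorbance before and after, at 370 nm for flavonoids. A percentage loss that increases with dose signals precipitation. Finally, spike lysate with extract to check assay suppression, and monitor LDH in your experimental wells.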